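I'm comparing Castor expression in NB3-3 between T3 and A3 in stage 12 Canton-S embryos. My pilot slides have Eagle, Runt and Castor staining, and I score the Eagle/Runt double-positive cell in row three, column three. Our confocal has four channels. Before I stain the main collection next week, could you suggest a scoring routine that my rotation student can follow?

The most useful change is to replace Runt with Msh, because your rule probably selects different neuroblasts in the two segments. T3 has five Eagle-positive neuroblasts on each side, whereas A3 has four, counting the NB6-4 glioblast. In T3, row three, column three holds the extra one, tentatively named NB3-4. Runt cannot tell it from NB3-3.

Use Eagle, Msh, Engrailed and Castor. Have your student hide the Castor channel and pass over the two posterior Engrailed-positive cells, NB6-4 and NB7-3. Of the Eagle-positive neuroblasts left, the one without Msh is NB3-3. In T3 it should be directly lateral to Msh-positive NB3-4, and in both segments Msh-positive NB2-4 should lie anterolateral to it. Reveal Castor only after these assignments are saved.

On a companion slide, stain Eagle, Msh, Deadpan and Ems. The chosen cell should have Deadpan, excluding older progeny, and Ems, confirming NB3-3.

This revision to the map has little independent confirmation, so tally how often all five cells are visible. Write the markers beside each name too, since other maps use "NB3-4" differently.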